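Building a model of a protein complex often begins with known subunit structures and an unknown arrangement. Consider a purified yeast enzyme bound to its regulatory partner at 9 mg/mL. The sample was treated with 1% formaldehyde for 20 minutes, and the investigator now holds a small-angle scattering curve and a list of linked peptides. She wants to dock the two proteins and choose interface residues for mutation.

Docking assumes that the measurements describe the original complex. Here that assumption is unsafe, because formaldehyde at cell fixation strength can aggregate purified proteins in ten minutes or less. The software may then fit an oversized envelope and treat accidental contacts as an interface. Sensible links within the known subunits offer little reassurance, since most can remain plausible after damage.

Before modelling, measure untreated complex, subtract matched backgrounds and superimpose the curves. Extra intensity below about q = 0.5 nm⁻¹ disqualifies the treated sample and its peptide list. Gel filtration cannot be assumed to rescue it.

Prepare the replacement with fresh BS³ in amine-free buffer near pH 7.4, starting at 1 mM for 30 minutes and quenching with 20-50 mM Tris, pH 8. This reagent usually conserves scattering for up to an hour at 1-10 mM, while even 0.1% formaldehyde allows only about 20 minutes. Because these limits derive from few proteins, repeat the superposition and confirm linkage on a denaturing gel. Only then should docking guide the choice of mutations.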